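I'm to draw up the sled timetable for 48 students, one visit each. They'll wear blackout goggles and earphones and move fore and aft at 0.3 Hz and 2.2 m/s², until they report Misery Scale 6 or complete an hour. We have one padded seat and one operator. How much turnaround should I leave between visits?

Turnaround depends on the state people finish in, and I'm inferring that from the score at which we press stop. Yet scores only put symptoms in sequence. Being four points from the top could mean ten minutes or ten seconds. If I picture everyone stepping off mildly queasy, I'll allow only for unbuckling, and one soiled seat will wreck the day.

With this motion, I can't bank on any time after a 6. Retching or vomiting can follow within 30 seconds, even in someone who seemed stable, and no one knows why.

The rough planning range for single visits is 6–25%, so I get three to twelve cases. I'll provide for twelve. As I can't tell which visits they'll be, I'll time a full seat cleaning and add that to every gap. I'll also put bags within reach, keep the operator recording through recovery, and check that the consent form calls vomiting expected.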